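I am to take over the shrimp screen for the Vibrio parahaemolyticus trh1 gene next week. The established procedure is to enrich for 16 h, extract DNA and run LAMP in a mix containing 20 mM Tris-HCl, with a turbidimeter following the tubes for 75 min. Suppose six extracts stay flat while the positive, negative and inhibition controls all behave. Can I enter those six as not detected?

Normally I would take no signal as a negative, and that habit can clear contaminated food when the signal is a pH dye in a low-buffer mix. A trh1 primer set can amplify from spiked, autoclaved shrimp without clearly turning xylenol orange. But my mix is buffered, and the turbidimeter follows the precipitate formed during amplification. Nothing here depends on acid shifting a dye, so that failure needs no extra check. With the controls valid, I will enter all six as not detected.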